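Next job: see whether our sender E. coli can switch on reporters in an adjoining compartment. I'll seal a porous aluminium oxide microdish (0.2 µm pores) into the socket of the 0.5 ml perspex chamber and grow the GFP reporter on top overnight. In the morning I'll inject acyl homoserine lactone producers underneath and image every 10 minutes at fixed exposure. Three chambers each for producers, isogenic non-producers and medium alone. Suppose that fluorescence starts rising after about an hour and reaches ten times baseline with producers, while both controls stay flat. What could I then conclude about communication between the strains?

The obvious reading is that acyl homoserine lactone from the senders diffuses through the microdish and switches on the reporters. An onset at about an hour fits the time needed for signal to accumulate and for GFP to be made and mature. Reporter growth and basal expression would also occur in the controls, and those stay flat.

That reading would be undone if producers got into the top compartment and induced the reporters from among them. E. coli cells are roughly 0.5 to 1 µm wide, however, and the rigid 0.2 µm pores will hold them back, so they would have to get around the seal. To explain the result, the seal would have to fail in all three producer chambers and admit enough cells to drive induction within an hour. A few strays would make very little signal compared with the whole population underneath, whose signal can cross a thin, wet membrane in roughly seconds to minutes. Leakage is therefore not a credible explanation for a prompt, repeated tenfold rise.

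The flat response with isogenic non-producers also ties the effect to signal production, since those chambers share the injection and the presence of metabolising bacteria.

The obvious reading holds. I could conclude that the senders activate physically separated reporters by diffusible acyl homoserine lactone, with a response that begins after about an hour and reaches ten times baseline.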